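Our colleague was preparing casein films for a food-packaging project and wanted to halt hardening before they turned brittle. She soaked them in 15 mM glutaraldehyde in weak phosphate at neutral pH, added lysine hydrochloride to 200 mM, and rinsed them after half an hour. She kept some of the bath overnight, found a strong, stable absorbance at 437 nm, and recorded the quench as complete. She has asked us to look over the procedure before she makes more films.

Choose the dose again by comparing how quickly several concentrations react before rinse time. The saved bath had all night to react, whereas the films had half an hour. Her large excess also carried 200 mM chloride, and salt seems to impede the reaction. At this glutaraldehyde level, roughly 50 mM is likely to yellow soonest, and even 20 mM may outpace her dose.

She should prepare film-free baths in replicate with 20, 50, 100, 150 and 200 mM, all held at her working pH. A further bath of 50 mM with 150 mM NaCl matches her original chloride load and will lag if salt matters.

Blank-subtracted readings at 437 nm are needed every five minutes until rinse time, then at one and 24 hours. Expressing each as a fraction of the final absorbance shared by the stronger baths lets her select the best 30-minute value.

The suggested optimum is tentative, color is only a proxy, and diffusion into films may change the outcome. She should therefore confirm that rinsed films stop stiffening and, given the food use, test directly for residual aldehyde.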